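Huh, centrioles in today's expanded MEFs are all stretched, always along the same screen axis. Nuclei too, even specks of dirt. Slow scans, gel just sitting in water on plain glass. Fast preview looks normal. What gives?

Your gel is almost certainly sliding during the scan. A swollen gel on plain glass rides on a film of water, so each line catches it in a slightly different place and everything, dirt included, gets stretched or sheared. The fast preview finishes before it has moved far.

To confirm, take 20 to 30 fast frames over the time one slow scan takes, and watch for a speck creeping across the field. Then work through these in order:

- If the gel moves, stick it down. Cover clean glass with 0.1 mg/ml poly-L-lysine for 30 to 60 minutes, rinse with water and dry. Cut a piece about 1 cm across, wick the water off with lint-free tissue, and lay it cell side down without sliding it. Add only a drop or two of water on top, cover the dish, and wait ten minutes.
- If it still creeps, or features draw closer together, it is probably drying or still swelling. Finish the water exchanges until the diameter is stable, let it reach the microscope's temperature, and keep damp tissue in the dish.
- If a mark on the glass itself moves too, the dish or stage is drifting. Reseat the holder, clamp the dish and let the system warm up.
- If nothing moves, image fixed beads at both speeds. Stretching only in the slow scan points to scanner calibration, which is one for the facility.

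If you need images today and have no coated glass, remove all the free water and surround the gel's edges with 2% low-melting agarose made in pure water, since buffer would shrink it. Then collect several fast frames, register them and average, rather than taking one slow scan.

Don't measure lengths or roundness from the stretched images, but the gels themselves should be fine to reimage. Coat a few spare dishes while you're at it, because the grip weakens once a gel has been lifted off.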